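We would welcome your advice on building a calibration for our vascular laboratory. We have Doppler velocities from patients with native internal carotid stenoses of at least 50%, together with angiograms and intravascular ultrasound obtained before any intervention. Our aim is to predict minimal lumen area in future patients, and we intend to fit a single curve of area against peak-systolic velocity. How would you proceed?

Velocities like yours reflect how far a narrowing extends as well as how small it gets. Above a length of about 7 mm, they tend to climb with length at any given area, contrary to simple resistance reasoning. A single curve would therefore underestimate the lumen of long lesions.

First, add total lesion length, L, in millimetres, from the diastolic angiographic view showing the greatest extent. Avoid pullback lengths, because the probe shifts with each beat. Use intravascular ultrasound for the area, A, in mm².

Next, regress velocity in m/s on L/A. Starting relations are peak-systolic velocity = 0.31 × L/A + 2.02 and end-diastolic velocity = 0.12 × L/A + 0.63. Invert each fit as A = slope × L/(velocity − intercept), only for velocities clearly above the intercept, and expect rough answers. Leave out near-occlusions, heavy calcification and bilateral stenoses of 50% or more.

Finally, since support from other centres is uneven, reserve some patients for testing. See whether this beats your velocity-only curve, whether errors still drift with length, and whether the 7 mm threshold holds.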